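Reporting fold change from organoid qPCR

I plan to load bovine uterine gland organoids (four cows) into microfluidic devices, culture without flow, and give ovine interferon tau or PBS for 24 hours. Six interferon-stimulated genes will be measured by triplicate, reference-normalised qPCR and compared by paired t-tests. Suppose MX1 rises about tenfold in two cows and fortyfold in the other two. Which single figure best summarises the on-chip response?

Fold changes are ratios, and qPCR measures them on a logarithmic scale, so the averaging belongs on that scale too. Assuming near-doubling per cycle, tenfold is about 3.32 cycles and fortyfold about 5.32. Their mean across your four cows is 4.32 cycles, which converts back to twentyfold. The arithmetic mean of 25 gives extra weight to the stronger responders and does not correspond to a paired test on ΔCt values.

One physical consideration is whether loading pressure or confinement could break or deform the organoids. To undermine this figure, damage would have to be extensive enough to alter interferon responsiveness substantially, or differ systematically between the interferon and PBS devices. That seems unlikely here. Gland organoids routinely recover from fragmentation during passaging, there is no continuing shear without flow, and both arms are loaded in the same way. Any MX1 induction from handling would also appear in the PBS baseline, and a rise of tenfold or more in every cow shows that the cells remain responsive. A brightfield look before dosing is enough to spot gross damage. You are also describing the response on the chip, so any ordinary effect of confinement is part of what you are measuring.

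Report the geometric mean, a twentyfold increase in MX1 over paired PBS controls, and show the four individual values, which range from about tenfold to fortyfold. Average the technical triplicates first, run the paired t-test on each cow's ΔCt values, and back-transform the mean difference and its limits. With your illustrative numbers, the 95% confidence interval is roughly sixfold to seventyfold, so the induction is clear while its exact size is loosely estimated.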